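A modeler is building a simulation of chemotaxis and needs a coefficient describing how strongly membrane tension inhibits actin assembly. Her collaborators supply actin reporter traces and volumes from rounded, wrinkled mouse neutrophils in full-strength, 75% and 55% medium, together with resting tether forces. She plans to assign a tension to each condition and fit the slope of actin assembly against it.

The wrinkles are the telling detail, because they store membrane. Their effect on the fit follows from geometry.

For a sphere, volume scales as r³ and area as r², so A/A₀ = (V/V₀)^(2/3). With fractional reserve R, the folds run out at V/V₀ = (1 + R)^(3/2). Neutrophils have R near 1, giving about 2.8 if all of it is accessible. These dilutions cannot even double volume.

Within that range, unfolding apparently proceeds at almost constant tension, so the predicted tether force ratio is about 1.0, even for initially slack cells. Since apparent tension is T = F²/(8π²κ), constant bending rigidity κ gives ΔT = T₀[(F/F₀)² − 1], or approximately zero.

The desired slope divides the actin response by ΔT. Assigning tensions from volume would invent that denominator and mislabel any shape or osmotic response.

Results conflict across laboratories, so she should request before-and-after forces on the same cells, timed to match the traces, with isotonic shams. If ΔT is indistinguishable from zero, these data cannot determine the coefficient. She then needs stronger dilutions that measurably raise force in intact cells.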